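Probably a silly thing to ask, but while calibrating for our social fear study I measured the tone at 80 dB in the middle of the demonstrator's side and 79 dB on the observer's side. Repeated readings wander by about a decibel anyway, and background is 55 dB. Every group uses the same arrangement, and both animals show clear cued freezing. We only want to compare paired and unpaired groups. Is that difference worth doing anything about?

No, leave it as it is. A 1 dB difference is within the scatter of your own readings, and the tone is about 25 dB above background on both sides. The clear cued freezing shows that both animals hear it. Even if the difference is real, every group gets the same arrangement, so it won't bias your paired versus unpaired comparison.

For the methods, you can report the tone as 79 to 80 dB over a 55 dB background. Note the meter position, weighting and volume setting so that you can repeat the reading before each cohort, and go ahead with the study.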